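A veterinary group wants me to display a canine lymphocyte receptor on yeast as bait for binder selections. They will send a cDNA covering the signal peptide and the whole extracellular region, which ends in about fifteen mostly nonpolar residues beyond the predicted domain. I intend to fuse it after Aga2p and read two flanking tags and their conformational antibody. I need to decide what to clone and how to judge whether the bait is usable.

Most people would subclone the cDNA as supplied and blame the dog protein if staining were poor. That could discard a usable bait. Human CD19 in this orientation loses much of its tag staining and almost all conformational binding when its signal peptide and hydrophobic membrane-proximal segment stay in.

I favor the view that these pieces hurt folding as well as surface levels. They might promote intracellular aggregation, or they might chiefly obstruct delivery through membrane association or cleavage. Removing them helps CD19 on either account, so I should try it on the canine receptor.

I will make all four combinations of keeping or dropping the two segments, cutting outside the domain, perhaps at an exon junction, and protecting structural cysteines and needed epitopes. I will compare both tags and antibody binding across three separate inductions, with heated cells to confirm that binding depends on folding. Strong tags with persistently weak binding would send me to mutagenesis and sorting. The bait will come from whichever version binds and displays best.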